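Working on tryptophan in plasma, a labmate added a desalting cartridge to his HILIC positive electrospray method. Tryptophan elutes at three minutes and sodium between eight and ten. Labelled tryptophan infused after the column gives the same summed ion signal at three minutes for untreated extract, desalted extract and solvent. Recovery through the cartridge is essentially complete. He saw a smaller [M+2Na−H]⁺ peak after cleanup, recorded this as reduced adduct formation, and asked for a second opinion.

His reading is right. Desalting can enlarge adduct peaks when sodium has been suppressing ionization, as may happen for polar amino acids eluting after the sodium band. Here tryptophan elutes well before that band, and the infusion signal matches solvent in both extracts, so there is no suppression to relieve. Adduct area follows recovery × ionization efficiency × adduct fraction. With the first two unchanged, the smaller peak means a smaller adduct fraction. He should divide the desalted area by the untreated area and report the reduction as usual.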